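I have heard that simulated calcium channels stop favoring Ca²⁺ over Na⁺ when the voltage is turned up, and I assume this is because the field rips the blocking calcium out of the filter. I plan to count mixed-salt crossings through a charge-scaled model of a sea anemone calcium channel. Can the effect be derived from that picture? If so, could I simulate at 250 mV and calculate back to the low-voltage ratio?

The effect is real in a charge-scaled CaV1 model with equimolar salts, where a ratio of tens to one at 100 mV becomes nearly even at 200 mV. Your explanation is plausible, but deriving the counts shows why the collapse alone does not prove it.

Begin with the block. In that model, sodium alone conducts roughly tenfold better than calcium alone. Calcium wins in the mixture by occupying the filter and getting in sodium's way.

Next, let f be the fraction of time that calcium occupies the filter. Let sodium cross at rate a when calcium is absent and at rate b when it is present. In this simple picture, sodium's overall rate is (1 − f)a + fb. If calcium crosses at rate c, the ratio of counts tends to R = c/[(1 − f)a + fb].

Now let the voltage rise. R could fall through a drop in f, as you suppose, or through a rise in b, with sodium slipping past a calcium that stays put. Scaled charges and backbone restraints might also leave the block easier to disrupt than it is in a real protein. The ratio cannot separate these accounts, and every term may depend on voltage, so one run at 250 mV gives you no way to calculate back.

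You must therefore measure the lower-voltage ratio directly.

1. Set the input field to the desired voltage divided by the product of scaling factor and box height.

2. Run the same mixture at 100 and 250 mV, since your channel's threshold may differ from CaV1's.

3. Accumulate enough crossings to put confidence intervals on both ratios, allowing tens of microseconds for the slower run.

4. If 100 mV is clearly more selective, report that ratio as more likely a floor on the physiological preference than an estimate of it.

Put most of your allocation into the 100 mV run, and keep 250 mV only if the two ratios agree tightly.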